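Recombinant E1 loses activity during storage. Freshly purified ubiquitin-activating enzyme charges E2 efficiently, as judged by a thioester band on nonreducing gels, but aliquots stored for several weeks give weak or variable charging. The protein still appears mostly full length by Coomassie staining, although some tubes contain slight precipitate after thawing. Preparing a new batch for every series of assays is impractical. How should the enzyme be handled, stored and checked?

The likeliest cause is oxidation of the catalytic cysteine, together with aggregation during freezing and thawing. Neither changes the band on a reducing Coomassie gel.

Purify quickly in the cold, finish with gel filtration, and freeze the same day at about 1 to 2 mg/mL in 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 0.5 to 1 mM TCEP. Avoid phosphate, whose pH shifts on freezing. Snap freeze single-use 10 to 20 µL aliquots in liquid nitrogen and keep them at minus 80 °C, where they should last many months. Thaw quickly, put on ice, spin for ten minutes, and never refreeze.

Check each batch before and after freezing with 100 nM E1, 2 µM E2, 20 µM ubiquitin, 2 mM ATP and 5 mM MgCl2. Sample at one, five and fifteen minutes, since endpoints hide partial losses, and include a control without ATP. Stop in nonreducing buffer without boiling. Use fresh, neutralized ATP and a trusted E2, because these age too.

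To diagnose existing stocks, spin an aliquot and treat the supernatant with 5 mM fresh DTT for 30 minutes, then desalt and assay. Recovery indicates oxidation, while loss of soluble protein indicates aggregation. If precipitation persists, try 50% glycerol at minus 20 °C.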